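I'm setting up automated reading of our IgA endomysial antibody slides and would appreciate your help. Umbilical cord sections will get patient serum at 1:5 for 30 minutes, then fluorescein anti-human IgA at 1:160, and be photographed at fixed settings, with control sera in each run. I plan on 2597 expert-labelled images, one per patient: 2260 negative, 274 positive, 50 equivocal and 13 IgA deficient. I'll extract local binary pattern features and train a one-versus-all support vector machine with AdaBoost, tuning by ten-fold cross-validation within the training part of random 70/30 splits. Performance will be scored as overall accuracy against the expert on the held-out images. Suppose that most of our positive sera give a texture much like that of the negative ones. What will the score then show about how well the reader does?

Overall accuracy responds mainly to the largest class. Negatives make up 2260 of 2597 images, so a reader that calls everything negative scores 87.0% while detecting no positive patient. A held-out set of about 779 images would contain roughly 678 negatives, 82 positives, 15 equivocals and four IgA-deficient samples.

The features make this a real concern. Local binary patterns record whether neighbouring pixels are brighter or darker than a central pixel, discarding most information about absolute brightness. Fixed camera settings do not restore it. An expert may recognise bright endomysial staining around vessel smooth muscle, while the features mostly capture tissue structure and background shared with negatives. If most positives have a negative-like texture, the classifier will tend to assign them to the much larger class, and tuning for accuracy rewards this. Boosting cannot recover information absent from the features. Finding just a third of the positives, with every negative correct, would score about 90.5% while missing some 55 of 82 positive patients.

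IgA deficiency is similarly hidden. The conjugate detects bound IgA, so both deficient and ordinary negative sera lack specific staining, differing at most in background. Missing every deficient sample would cost only half a percentage point.

The score will probably be around 87 to 92%, and will mostly show how common negatives are, even if the reader is unfit for screening. Report the full confusion matrix, positive sensitivity, specificity, predictive values and balanced accuracy beside the 87% baseline, using stratified splits. Tune with class weights towards a required sensitivity, and add control-normalised intensity and features localised to the vessel wall, since reweighting alone will mainly trade misses for false alarms. Keep expert review for equivocal images, and establish IgA deficiency by measuring total serum IgA.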